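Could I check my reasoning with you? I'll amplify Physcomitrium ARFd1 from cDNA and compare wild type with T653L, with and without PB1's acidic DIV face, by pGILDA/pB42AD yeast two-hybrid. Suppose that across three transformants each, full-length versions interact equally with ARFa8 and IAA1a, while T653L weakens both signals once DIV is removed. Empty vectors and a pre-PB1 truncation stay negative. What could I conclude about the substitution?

Let's draw PB1 with its basic DIII face on one side and its acidic DIV face on the other. Each partner also has both faces, so ARFd1 can dock in two orientations, and either can activate the reporter. If we damage one face, the other can hide the defect. Removing DIV leaves us relying on the basic side, and that is when T653L matters.

Now suppose we blamed that face and were wrong. What would our controls have missed? The likeliest culprit is the deletion, because DIII and DIV belong to one fold. T653L might be tolerated in the intact domain but destabilize the shortened protein, lowering both signals while every negative control stayed clean. The wild-type deletion still binds, so we know the remnant keeps some function, and the two-face model predicts our pattern without any change in stability. Still, a severalfold drop in abundance is plausible enough that we should blot the two shortened fusions. Neutralizing the acidic residues by point mutation would test the idea with the fold preserved.

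Could yeast itself create the pattern? We are comparing matched constructs in one host, and PB1 contacts are direct, so general host effects should largely cancel. We would need an effect specific to T653L without DIV, which mostly returns us to the stability question.

We can therefore conclude that T653L weakens the DIV-independent interaction with both ARFa8 and IAA1a, most likely by impairing the basic face, while the intact acidic face masks this in full-length ARFd1. Comparable protein levels would firm that up. Because chains need both faces, we would predict a protein that still forms pairs but oligomerizes poorly, although we haven't measured oligomerization or its consequences in moss.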